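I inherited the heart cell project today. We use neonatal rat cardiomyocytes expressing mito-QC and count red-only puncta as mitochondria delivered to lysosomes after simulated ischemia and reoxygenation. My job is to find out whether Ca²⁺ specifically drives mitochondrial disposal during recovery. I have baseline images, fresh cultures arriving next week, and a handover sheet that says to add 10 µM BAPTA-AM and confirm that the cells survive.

I should choose a concentration that preserves general autophagy first. Since 10 µM can suppress it, fewer puncta might say nothing specific about mitochondria, even in surviving cells.

I'll compare vehicle, 2.5, 5 and 10 µM in resting and reoxygenated cultures, each with and without 200 nM bafilomycin A1 for 2 h. The rise in loading-normalized LC3-II with bafilomycin gives me flux. I'll interpret puncta only where flux remains near vehicle. The 5 µM starting point for Parkin-expressing RPE1 cells may not transfer, and my myocytes may have no usable window.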